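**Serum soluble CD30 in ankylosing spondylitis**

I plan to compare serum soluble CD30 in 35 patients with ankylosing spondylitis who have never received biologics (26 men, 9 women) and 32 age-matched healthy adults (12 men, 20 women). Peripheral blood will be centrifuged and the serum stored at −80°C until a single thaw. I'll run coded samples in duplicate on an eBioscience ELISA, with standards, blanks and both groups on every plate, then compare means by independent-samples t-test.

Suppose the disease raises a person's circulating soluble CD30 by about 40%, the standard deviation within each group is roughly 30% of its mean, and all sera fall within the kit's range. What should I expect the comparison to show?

Let's set the control mean at 100, which puts the patients at about 140, with standard deviations of roughly 30 and 42. With 32 controls and 35 patients, the standard error of the difference is about 9. We have a 40-unit gap against that, so we expect a t value near 4.5.

Before trusting it, we should look at the sex imbalance, since men make up 74% of the patients but only 38% of the controls. If men naturally had more soluble CD30, we would credit some of that to the disease. But the groups differ in composition by only 37 percentage points, so only about a third of any sex difference carries through. If men ran 10 to 20% higher, we would get a spurious group difference of roughly 4 to 7%. To create the whole 40%, men would need nearly three times the level of women, and to erase it, women would need a similarly large excess. Soluble CD30 mainly reflects shedding from activated lymphocytes, and we have no good reason to expect a sex effect of that size in adults. Such a split would also be hard to fit within a 30% standard deviation in a mixed group.

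We might also ask whether rheumatoid factor could bridge the sandwich antibodies and inflate the patients' readings. Ankylosing spondylitis is characteristically seronegative, though, so this is unlikely to shift one group appreciably.

So we should expect a clearly higher mean in the patients, about 1.4 times the control mean, with a 95% confidence interval of roughly 22 to 58 units on the difference. The p value will usually be below 0.001, and power is about 99% at the 5% level, although individual values will overlap considerably. Welch's version of the t-test suits the unequal spreads, and adjusting for sex should move the estimate only slightly.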